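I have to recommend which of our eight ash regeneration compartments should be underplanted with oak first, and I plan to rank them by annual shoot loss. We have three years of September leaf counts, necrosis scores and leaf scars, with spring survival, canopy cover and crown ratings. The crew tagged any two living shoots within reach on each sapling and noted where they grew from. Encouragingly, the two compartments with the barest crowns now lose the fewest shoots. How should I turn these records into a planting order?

Hold the ranking until you know what was tagged in those two compartments. When a crown is nearly dead, the reachable living shoots are often vigorous collar sprouts. These can show much less necrosis and mortality than ordinary shoots, so your worst compartments could end up last in the queue.

1. Plot necrosis and mortality against leaf count and shoot origin within each compartment and year. Start by classing shoots with more than 20 leaves as very vigorous, and see whether your data support that cutoff.

2. Summarise that class separately, or exclude and report it if it is rare. With a sprout fraction f, pooled mortality is (1 − f) × ordinary mortality + f × sprout mortality. If half the tags are on sprouts that all survive, apparent loss is halved.

3. Code shoots killed by girdling below the annual growth as missing, since the infection may have entered elsewhere.

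4. Fit linked binomial models to ordinary shoots, with tree and compartment-by-year random effects. Model logit necrosis probability on crown status and cover. Model logit mortality probability on both, plus necrosis probability and defoliation. Expect roughly fourfold odds of shoot death on trees with dieback, even where leaf necrosis is similar.

5. Rank compartments by predicted ordinary shoot mortality, read alongside the crown ratings. A compartment with hardly any ordinary shoots left alive should not be treated as low priority.

6. Refit with the vigorous shoots included and show which ranks move. The evidence for their advantage is thin and does not establish lasting resistance. If none of your n sprouts died, the upper 95% limit on their mortality is still about 3/n, and higher if they share trees.

7. In future, tag two branch terminals per sapling. Replace dead shoots with ordinary branch shoots and dead saplings with symptomatic ones, so that sample drift does not imitate recovery.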